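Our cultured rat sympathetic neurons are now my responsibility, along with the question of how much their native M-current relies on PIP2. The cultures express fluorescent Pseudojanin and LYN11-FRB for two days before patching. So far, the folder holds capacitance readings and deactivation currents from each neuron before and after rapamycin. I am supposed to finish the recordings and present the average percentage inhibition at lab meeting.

Above all, I need to compare starting current density with that of sister neurons expressing phosphatase-dead Pseudojanin and the anchor. The live enzyme is active throughout expression, with or without rapamycin. For a very sensitive channel like KCNQ1/KCNE1, the enzyme and anchor can take away nearly everything in advance, and a percentage calculated within one cell would never show it.

I do not know that M-current suffers likewise. The evidence is mixed, and recruitment has worked well for KCNQ channels in other hands. Only a measurement in these cultures will settle it.

I will pick 10–25 neurons per construct by fluorescence and keep those with barely any M-current. Two minutes after break-in, with no drug present, I will measure the deactivation current and divide by capacitance. At each voltage, one minus the ratio of the active mean to the dead mean gives basal inhibition.

With comparable baselines, I can present percentage inhibition beside time-matched dead controls. With a depressed baseline, that loss becomes my first slide, and the percentage refers only to what was left.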